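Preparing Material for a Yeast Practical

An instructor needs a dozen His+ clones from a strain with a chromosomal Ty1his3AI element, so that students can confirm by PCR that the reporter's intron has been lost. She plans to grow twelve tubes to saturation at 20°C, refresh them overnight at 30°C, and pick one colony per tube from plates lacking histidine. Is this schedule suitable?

His+ colonies arise when reporter RNA is spliced, copied into DNA and incorporated into the genome. Their frequency can depend on culture history. In some laboratory strains, early stationary phase can reduce apparent rates about sixfold, and regrowing stationary cells at 30°C can lower the His+ fraction. Quantitative assays therefore default to direct, mid-exponential plating after matched doublings.

This instructor needs only clones, and each is equally useful however rare it was. She should keep her schedule, plate generously, and pick her twelve colonies.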